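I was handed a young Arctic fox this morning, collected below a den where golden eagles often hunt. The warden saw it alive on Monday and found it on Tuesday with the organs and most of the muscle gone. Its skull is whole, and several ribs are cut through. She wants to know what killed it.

Remains like these come from a killing followed by a meal, which can erase the fatal wounds. Feathers bitten from an attacker may survive, so I'll look between the jaws before disturbing the head and send any for identification. Afterward I'll skin the nape and shoulders, where talon punctures with bleeding would settle it. The whole skull doesn't clear an eagle, and a feeding eagle could have cut those ribs. Eagle feathers in the mouth, with no sign of another killer, earn only "probable." That clue is barely tested, so I'll ask about tracks too.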